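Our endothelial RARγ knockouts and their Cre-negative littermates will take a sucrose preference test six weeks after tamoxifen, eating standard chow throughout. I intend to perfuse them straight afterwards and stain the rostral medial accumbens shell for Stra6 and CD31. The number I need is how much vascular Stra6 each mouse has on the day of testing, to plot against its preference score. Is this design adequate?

Yes, it is. Chow becomes misleading when surviving Stra6 is taken to mean that induction does not need RARγ. That question calls for withholding vitamin A, deleting the receptor and then refeeding. You are asking how much protein is present at testing, and staining these mice answers that, whatever sustains it.

Expect only a moderate reduction in the knockouts. Process both genotypes together, score the percentage of CD31-positive vessel length with strong and weak Stra6 while blinded, and plot one point per mouse. Keep the animals on chow and perfuse as planned.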